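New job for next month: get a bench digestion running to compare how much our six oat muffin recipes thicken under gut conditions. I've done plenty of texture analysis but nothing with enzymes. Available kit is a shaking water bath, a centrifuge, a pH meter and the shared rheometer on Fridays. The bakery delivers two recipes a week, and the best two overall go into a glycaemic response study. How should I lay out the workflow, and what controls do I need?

Use the static INFOGEST protocol, digesting and measuring each Friday. Have the muffins baked to be the same age at testing, since staling and freezing can reduce beta-glucan solubility. Avoid freezing digests to wait for the rheometer too, as they can lose their beta-glucan viscosity and make the recipes look alike. Spend a week beforehand assaying enzymes and rehearsing the pH adjustments.

Mix 5 g of standardised crumb with 5 mL of salivary fluid for two minutes (amylase at 75 U/mL). Bring to 20 mL with gastric fluid at pH 3 (pepsin at 2,000 U/mL) for two hours, then to 40 mL with intestinal fluid at pH 7 (pancreatin at 100 U/mL trypsin activity, 10 mM bile) for two more. These are final concentrations. Shake at 37°C throughout, and prepare enzymes fresh on ice.

Centrifuge consistently, say at 4,000 g for ten minutes, and immediately measure the supernatant at 37°C from 1 to 100 per second, comparing recipes at 30. Run three separate digests per recipe, staggered by 20 minutes. If pilot readings are close to water, reduce the dilution for all recipes.

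Because recipe is confounded with week, include a reference from one batch of dry oat bran every Friday, plus an enzyme blank. Check once that your enzymes don't thin pure beta-glucan, and that lichenase collapses the digest's viscosity.

Scale portions to equal available carbohydrate, matching the glycaemic study, and retest the top three side by side before choosing two.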